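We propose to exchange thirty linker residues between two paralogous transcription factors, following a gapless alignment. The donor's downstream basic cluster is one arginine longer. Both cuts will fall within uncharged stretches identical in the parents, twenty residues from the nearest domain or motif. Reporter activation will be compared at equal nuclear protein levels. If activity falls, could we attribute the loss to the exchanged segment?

Most reviewers would ask about poor expression, but comparing equal nuclear levels answers that. My own question was whether one edit changes two elements, since the intended target then takes the blame for both. Unequal basic clusters invite this. When a cut abuts them, a gapless alignment can pass off the longer cluster's first residue as linker, adding charge to the recipient's motif.

That requires a junction at the cluster's edge, and this design has none. The donor segment stops twenty residues away, in sequence common to both parents, so the extra arginine cannot come with it. A reproducible drop would show that the donor segment cannot fully replace the native one in this assay. Build the swap as proposed.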